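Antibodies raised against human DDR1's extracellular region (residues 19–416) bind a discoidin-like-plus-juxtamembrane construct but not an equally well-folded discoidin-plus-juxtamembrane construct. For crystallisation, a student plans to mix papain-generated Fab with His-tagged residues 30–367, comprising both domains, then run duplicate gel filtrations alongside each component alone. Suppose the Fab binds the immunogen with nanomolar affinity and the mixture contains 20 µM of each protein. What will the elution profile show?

I first need to locate the epitope, because trimming to residues 30–367 discards the juxtamembrane stretch and could take binding contacts with it. Both mapping constructs contain that stretch, yet only the one with the discoidin-like domain binds, and misfolding doesn't explain the negative. That points to the discoidin-like domain, which is retained. An epitope straddling the boundary remains possible, but losing it would have to weaken binding roughly a thousandfold to matter here, and a flexible linker is unlikely to contribute that much.

Next I follow the Fab. Papain leaves its binding site intact, and its nanomolar affinity is already given, so I needn't worry about lost avidity. At 20 µM each, with an illustrative Kd of 10 nM, about 98% is complexed. Even after roughly tenfold dilution on the column, over 90% stays bound, and molecules that dissociate readily rebind.

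I therefore expect one dominant 1:1 complex peak, roughly 90 kDa, eluting earlier than either the Fab (about 50 kDa) or the DDR1 fragment (about 40–45 kDa with glycans). The free components, which may overlap, should largely disappear, leaving at most a small late peak from unequal active concentrations. SDS-PAGE should show both proteins in the early peak, which is the one to pool for crystallisation.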